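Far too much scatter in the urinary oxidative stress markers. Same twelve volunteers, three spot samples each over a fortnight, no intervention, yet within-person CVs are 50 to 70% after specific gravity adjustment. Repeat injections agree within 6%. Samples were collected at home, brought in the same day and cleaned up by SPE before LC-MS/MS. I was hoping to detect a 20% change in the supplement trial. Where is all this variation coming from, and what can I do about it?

Most of it is probably biological. Spot samples vary with time of day, meals, exercise and smoking. Home handling comes next, since some markers form or degrade in warm urine, followed by variable SPE recovery, which repeat injections don't test.

To separate these, extract six aliquots of one pool across several days. If the CV exceeds about 15%, fix the extraction, making sure labeled internal standards go in before SPE. Also split a few fresh samples, freezing half immediately and leaving half at room temperature for eight hours. If they differ, supply cold packs or have volunteers freeze samples at home.

If both checks pass, use first morning voids, avoid hard exercise and alcohol for the previous day or two, and pool three or four days per time point. Four independent days should roughly halve the CV. Try creatinine adjustment on your existing data too, and fall back on 24-hour collections if morning samples stay noisy.

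Twelve people are unlikely to be enough. At a 60% CV, detecting a 20% fall with 80% power takes roughly 100 people in a crossover with single samples, or 25 to 30 with four per period. A parallel trial needs more, so pilot the new collection routine before fixing your numbers.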